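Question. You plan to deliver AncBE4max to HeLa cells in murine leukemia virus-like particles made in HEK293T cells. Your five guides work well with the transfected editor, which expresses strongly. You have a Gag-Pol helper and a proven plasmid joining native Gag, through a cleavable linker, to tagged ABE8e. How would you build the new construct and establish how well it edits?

Model answer. Guide quality is the usual concern, but these guides already work with this editor.

The editor will, however, be made as the back half of a longer protein. A fusion is translated in one piece, so a poorly expressed front half can ration everything behind it. Here that half is Gag, with its viral codons. Expression of the free editor doesn't test it, and ABE8e is probably fast enough to hide a shortage. A simple swap could therefore make an underloaded editor look like a weak one.

Native Gag coding sequence can limit AncBE4max packaging, so I would order the fusion's Gag with human codons, leaving its amino acids, the rest of the fusion and the helper unchanged. I would produce both versions together and measure editor relative to p30 capsid by ELISA, expecting roughly twice the editor after recoding. After running dose curves, I would compare all five sites at a matched dose. If cargo and editing rise together, supply was limiting.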